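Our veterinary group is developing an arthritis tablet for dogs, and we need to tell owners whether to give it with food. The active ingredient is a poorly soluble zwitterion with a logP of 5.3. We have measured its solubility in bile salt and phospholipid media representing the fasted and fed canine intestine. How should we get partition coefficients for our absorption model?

Most people would fit those two values directly, but media without fatty acids can overstate fasted absorption and make meals seem unimportant. With compounds like yours, oleic acid may halve fasted solubility, while its fed effect can reverse with pH.

Remeasure both canine media with and without oleic acid and cholesterol at levels appropriate to dogs, covering several fed pH values. Fit one set of neutral and ionized coefficients to the original pair and another to the supplemented pair, then simulate both. Transfer to dogs is uncertain, so verify against fasted canine exposure.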